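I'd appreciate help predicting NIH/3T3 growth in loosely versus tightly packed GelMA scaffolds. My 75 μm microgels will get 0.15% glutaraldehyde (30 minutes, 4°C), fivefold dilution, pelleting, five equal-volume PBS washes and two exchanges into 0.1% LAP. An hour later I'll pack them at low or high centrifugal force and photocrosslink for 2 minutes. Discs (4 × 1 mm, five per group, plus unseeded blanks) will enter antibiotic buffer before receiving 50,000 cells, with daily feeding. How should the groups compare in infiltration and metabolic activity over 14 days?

Glutaraldehyde is cytotoxic, and 0.15% is about 15 mM, so carryover deserves a quick estimate. Fivefold dilution gives 3 mM. Even if each of the seven washes and exchanges only halves that, roughly 25 µM remains, ignoring what gelatin's amines consume. Each disc is only about 13 µL, so a millilitre of antibiotic buffer takes it below 1 µM, and feeding lowers it further. Free glutaraldehyde leaves 75 µm microgels in seconds, so they hold no appreciable reservoir. That is too little to affect growth in either group.

Pore space will drive the comparison. Loose packing leaves larger, better connected voids, so cells should enter early and spread deeper over the first week. Tight packing deforms the microgels and narrows the passages, keeping more cells near the seeded surface.

Blank-corrected metabolic activity should start out similar and rise in both groups. Expect the loosely packed discs to pull ahead as cells colonise the interior, ending day 14 with more even infiltration and probably higher activity, although growth may slow as the pores fill.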